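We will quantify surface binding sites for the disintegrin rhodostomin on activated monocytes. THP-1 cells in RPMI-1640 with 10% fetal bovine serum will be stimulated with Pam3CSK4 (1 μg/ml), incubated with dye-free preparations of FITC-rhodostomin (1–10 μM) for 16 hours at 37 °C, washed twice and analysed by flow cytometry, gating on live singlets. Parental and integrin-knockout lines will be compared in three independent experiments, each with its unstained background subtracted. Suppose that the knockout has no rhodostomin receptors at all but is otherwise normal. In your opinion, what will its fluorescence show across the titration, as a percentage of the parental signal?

Sixteen hours at 37 °C gives activated monocytes ample time to take up medium by pinocytosis, which needs no receptor. Washing will not remove internalised protein, and subtracting unstained cells corrects only for autofluorescence.

The amounts matter here. A 1 μM solution contains about 600 molecules per femtolitre. If a cell retains the contents of roughly 100 femtolitres overnight, it collects 60,000 molecules at 1 μM and 600,000 at 10 μM, against perhaps tens of thousands of surface receptors. Endosomal acidity dims FITC, but only partly. Receptor binding should already be near saturation, while fluid uptake keeps rising in both lines. Parental cells can also internalise bound ligand, so even the difference between lines will not count surface sites.

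To measure those, stimulate first, then label for 30–60 minutes on ice, titrating from nanomolar concentrations with an excess unlabelled competitor control.

As planned, the knockout will fluoresce strongly, at very roughly tens of percent of parental at 1 μM and climbing towards 100% at 10 μM.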